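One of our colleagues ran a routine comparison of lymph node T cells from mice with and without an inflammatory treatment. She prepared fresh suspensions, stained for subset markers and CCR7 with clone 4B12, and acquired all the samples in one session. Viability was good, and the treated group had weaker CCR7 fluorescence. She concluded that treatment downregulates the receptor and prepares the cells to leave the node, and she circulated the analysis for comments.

Most people would begin as she did, by comparing fluorescence after a direct stain. However, that signal depends on both receptor abundance and occupancy. Inflammation may raise local CCL19, which can conceal surface CCR7 from 4B12. Cells receiving a strong retention signal could then resemble cells ready to depart, and adding more mice would not remove the bias.

The main request of this review is a repeat with paired acid-washed and mock-washed aliquots from every animal in both groups.

She should begin with control cells loaded with CCL19 on ice. Masking has not been seen consistently across laboratories, and this will show whether it occurs in her hands. The same cells let her pilot about 15–60 seconds in ice-cold 0.2 M acetic acid containing 0.5 M NaCl. The right exposure is the briefest that recovers their staining without compromising viability, lineage markers or the CCR7 signal of unloaded cells.

Experimental suspensions must stay cold, since warming lets ligand detach and receptors recycle. After the acid or mock treatment, she should neutralize immediately with excess cold buffered medium and wash twice. Only then should she add antibodies, treating all aliquots alike and staining cold if possible. Each aliquot needs a viability dye and a matching fluorescence-minus-one control.

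The revised analysis should show background-subtracted median fluorescence, S, for both treatments within matched subsets, with 1 − S(mock)/S(acid) as an approximate masked fraction. It should also test whether washing alters the group difference.

Treated cells that brighten to match washed controls would point to occupancy, which she can confirm by measuring the ligand or removing its source. Convergence caused by dimmer controls would suggest acid injury. A surviving difference would call for permeabilized staining and mRNA to examine internalization and synthesis. Her claim about departure separately requires cell counts in nodes and target tissue, or a measurement of egress.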